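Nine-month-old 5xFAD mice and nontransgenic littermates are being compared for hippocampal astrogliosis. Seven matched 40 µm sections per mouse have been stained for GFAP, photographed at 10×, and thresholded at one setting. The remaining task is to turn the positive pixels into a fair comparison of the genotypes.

Suppose plaque neighborhoods occupy a fraction f of a region and have GFAP coverage h. The remaining tissue has coverage b, and wildtype tissue has coverage w. The genotype difference is then:

Difference = f(h − w) + (1 − f)(b − w).

Focal astrogliosis makes the first term positive. GFAP loss away from plaques makes the second negative, and when f is small, even modest loss can dominate. A reactive hippocampus can therefore score below wildtype.

To recover the focal signal, use the fact that clustered astrocytes merge into large objects. Pass the existing mask through Analyze Particles at 1400–Infinity µm², with any circularity and no watershed or hole filling. Validate that cutoff on pilot images before comparing groups.

For each mouse, compute clustered coverage as 100 × Σ retained area / Σ region area, alongside total coverage as 100 × Σ positive area / Σ region area. Because f varies anatomically, give both for the dentate gyrus, cornu ammonis, stratum lacunosum-moleculare, and entire hippocampus.

The algebra only permits a reversal. Reports conflict, and totals usually rise, so check your own directions using overlays and neighboring settings.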